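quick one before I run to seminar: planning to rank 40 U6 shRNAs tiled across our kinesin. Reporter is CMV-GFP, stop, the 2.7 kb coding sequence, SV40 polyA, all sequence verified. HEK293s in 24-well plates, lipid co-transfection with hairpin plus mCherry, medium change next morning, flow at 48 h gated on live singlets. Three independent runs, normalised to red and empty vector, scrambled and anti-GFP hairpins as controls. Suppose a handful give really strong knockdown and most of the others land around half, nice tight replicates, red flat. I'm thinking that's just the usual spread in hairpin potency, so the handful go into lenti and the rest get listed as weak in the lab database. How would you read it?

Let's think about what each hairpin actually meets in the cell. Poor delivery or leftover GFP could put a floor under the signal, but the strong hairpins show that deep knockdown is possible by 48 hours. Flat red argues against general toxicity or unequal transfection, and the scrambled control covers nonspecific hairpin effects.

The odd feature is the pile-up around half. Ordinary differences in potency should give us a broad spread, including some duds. So which assumption haven't we tested? We are treating loss of green as an equally good measure of cutting anywhere along 2.7 kb of artificial 3′ UTR. The anti-GFP control cuts within the coding region and cannot vouch for that. A distant cut leaves the GFP reading frame intact, and the long insert may fold differently from the native message. Tight replicates would simply reproduce any such bias.

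Whether this matters much can't be worked out from the design. It has been found experimentally that inserts a few kilobases long can make good hairpins look middling, with sites farther from GFP tending to look weaker, and that many score strongly on short fragments. The evidence is limited and the cause unsettled. The distance trend is also noisy, and very potent hairpins probably escape it, so a scattering of winners would not clear the reporter.

Take the handful into lenti, but list the others as unresolved. Retest them on separate, overlapping fragments of about 400–650 bp cloned directly after the GFP stop, each with its own empty-vector and scrambled controls. Rank from those results, and confirm the finalists against endogenous kinesin.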